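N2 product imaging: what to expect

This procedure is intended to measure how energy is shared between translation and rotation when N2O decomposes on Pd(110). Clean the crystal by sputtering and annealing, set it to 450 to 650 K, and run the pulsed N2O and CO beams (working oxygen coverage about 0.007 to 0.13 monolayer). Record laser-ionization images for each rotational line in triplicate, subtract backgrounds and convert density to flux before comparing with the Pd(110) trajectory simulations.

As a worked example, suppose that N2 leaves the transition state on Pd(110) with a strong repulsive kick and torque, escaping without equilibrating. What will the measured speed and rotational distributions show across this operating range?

Follow an N2O molecule onto the crystal. At 450 to 650 K it is weakly bound and stays only briefly before desorbing or breaking apart. If it reacts as you suppose, the N2 leaves within roughly a picosecond and reaches the laser microseconds to tens of microseconds later. Collisions are rare during that flight, and N2 has no dipole through which to radiate away its rotation, so you measure essentially the state in which it left.

The oxygen stays behind, which raises the question of whether molecules arriving minutes later meet the same surface. Oxygen can drive Pd(110) into missing-row structures, but the extended phases are associated with coverages of roughly a quarter to half a monolayer. Your CO keeps removing it, holding the coverage at 0.007 to 0.13. Small reconstructed patches are conceivable at the upper end, but they would have to supply much of the product to change the result. That is unlikely, because oxygen-rich regions are less reactive towards N2O and most of the metal remains open.

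You should therefore see fast, rotationally hot N2 throughout the range, with both distributions far above thermal expectations. As rough estimates, speeds should be around 1,500 to 2,200 m/s, compared with about 700 m/s for thermal desorption, and rotation should extend to J of several tens, compared with a thermal peak near 10. Heating from 450 to 650 K changes kT by only 0.017 eV, which is tiny beside a kick of many tenths of an electronvolt. Temperature and oxygen coverage should mainly change how much product you detect, leaving the distribution shapes nearly unchanged and the flux-corrected comparison with your Pd(110) trajectories appropriate.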